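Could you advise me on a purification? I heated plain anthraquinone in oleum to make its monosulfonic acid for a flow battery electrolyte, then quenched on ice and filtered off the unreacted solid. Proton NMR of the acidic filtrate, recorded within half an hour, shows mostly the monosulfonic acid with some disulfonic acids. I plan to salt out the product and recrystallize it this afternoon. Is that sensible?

Yes, go ahead. Delaying purification pays with hydroxyl-rich emodin, whose di- and trisulfonic acids revert entirely to one monosulfonic acid in about three hours in acetonitrile/hexane at room temperature. Your substrate is plain anthraquinone, which has no activating hydroxyl groups. Its sulfonic acids need hot aqueous acid to lose those substituents, so your spectrum represents the mixture you must separate.

Add sodium chloride, collect the less soluble sodium monosulfonate, and recrystallize it from water. Check by NMR that the disulfonates stayed in the liquor, and recrystallize again if necessary.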